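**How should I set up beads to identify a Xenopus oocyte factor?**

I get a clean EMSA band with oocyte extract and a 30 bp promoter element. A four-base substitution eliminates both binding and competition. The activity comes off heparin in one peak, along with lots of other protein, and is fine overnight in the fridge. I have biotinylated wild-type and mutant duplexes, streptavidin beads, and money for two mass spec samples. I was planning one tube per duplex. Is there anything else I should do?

**Accepted answer**

Pass each half of your material over the opposite beads before the pull-down you intend to analyze. Your real sample goes **mutant, then fresh wild-type**, and your control goes **wild-type, then fresh mutant**. You carry the liquid forward each time.

With just one tube per duplex, general DNA binders can dominate both lists, and enough factor can cling to the mutant to make it look like another contaminant. The extra pass cuts down the junk on both sides while pulling your factor out of the control.

Start with the heparin peak from your most active oocyte stage. Get it into EMSA salt and add poly(dI-dC). Around 15 µg/mL is a sensible first try, but titrate, as purer preparations need less. Load four aliquots of beads with equal DNA, two per duplex, and split the peak evenly.

Give the first pass about an hour in the cold room, then run a little of each supernatant on an EMSA. You should see a strong band after mutant beads and very little after wild-type. If the wild-type beads left a lot, increase the beads or redo the pass for both halves. If the mutant beads ate much of your band, stop, because this won't suit your factor. Instability would also rule it out, but yours sounds fine.

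Swap the supernatants onto the fresh beads for another hour. Give those beads identical washes and collect salt steps, going as far as 1 M KCl if needed. The approach isn't widely validated, so before paying, make sure only the wild-type eluate has activity. Your two samples are the active step and the same step from the control.

You'll still get a longish list. Favor enriched proteins with the most spectra and distinct peptides, even without a known DNA-binding domain. Test in vitro translations individually and pooled, in case it's a complex. They should match your band's mobility and competition behavior, and antibodies against them should supershift the oocyte band.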